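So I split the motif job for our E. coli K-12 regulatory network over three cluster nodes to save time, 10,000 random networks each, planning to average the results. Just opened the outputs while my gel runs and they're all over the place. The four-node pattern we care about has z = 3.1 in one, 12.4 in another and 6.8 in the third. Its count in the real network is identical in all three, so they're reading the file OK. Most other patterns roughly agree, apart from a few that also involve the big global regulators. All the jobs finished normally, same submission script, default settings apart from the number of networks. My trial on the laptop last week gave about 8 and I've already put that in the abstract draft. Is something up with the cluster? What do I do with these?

The cluster is probably fine. The likeliest cause is inadequate shuffling around the hubs. Each random network usually derives from the previous one, so even 10,000 can stay similar, which tends to understate the standard deviation and inflate z. Don't average the z-scores, and pull the 8 for now.

1. Compare each run's random mean, standard deviation and histogram, and confirm matching software versions.
2. Rerun with 100 swaps per edge before and between samples, 1,000 networks and four different seeds, saving every count. Check that counts don't drift and tenfold more swaps gives the same answer.
3. If counts are mostly zero or have occasional huge values, z is unreliable even with good shuffling.

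Once the runs agree, pool their raw counts. Report the observed count, random mean, empirical p-value and range across runs. If that p-value survives correction for the patterns tested, which may take more networks, the abstract can say "significantly enriched". If runs still disagree, call it a candidate motif with significance unresolved.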